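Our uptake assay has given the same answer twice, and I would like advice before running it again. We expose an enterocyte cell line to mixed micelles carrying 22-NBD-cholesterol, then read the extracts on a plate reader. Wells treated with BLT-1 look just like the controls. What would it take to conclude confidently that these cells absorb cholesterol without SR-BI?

Most people would add replicates to tighten the error bars. That could simply give you a more precise, misleading null. Caco-2 cells fed micelles retain about their full NBD signal under BLT-1, while losing upwards of 60% of their 21-methylpyrenyl-cholesterol uptake.

Spend the next plate on that second probe. Confirm that its uptake climbs sharply when taurocholate in the lipid mixture goes from 2 to 5 mM. Then give each probe at 5 µM in the 5 mM mixture for three hours, with and without 10 µM BLT-1.

A loss confined to pyrene points to SR-BI, and that effect and its variance should set your sample size. A loss of both calls for repeating the treatment in cells lacking SR-BI. No loss calls for checking inhibitor activity and receptor expression.

Other groups' results are inconsistent, so verify NBD's behaviour yourself with carrier changes, ezetimibe and SR-BI or NPC1L1 knockdown before labelling it passive. It can respond to high-dose ezetimibe in Caco-2 cells and to SR-BI deletion in mouse macrophages.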